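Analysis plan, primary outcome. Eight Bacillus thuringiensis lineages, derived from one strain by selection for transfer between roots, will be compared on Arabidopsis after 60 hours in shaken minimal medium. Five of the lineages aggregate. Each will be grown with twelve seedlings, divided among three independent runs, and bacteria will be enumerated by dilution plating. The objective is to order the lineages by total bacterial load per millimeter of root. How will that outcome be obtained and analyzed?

Handling can remove most of an aggregating lineage's biofilm, so root-only counts would probably underrate it. We will image before lifting and after identical, gentle rinsing, retaining dropped clumps in the rinse. Roots, rinses and culture liquid will be dispersed, checked microscopically and plated. Corrected rinse CFU will equal rinse CFU minus culture CFU per ml times carried-over volume. If aggregating lineages lose much larger shares and restoring these changes the order, our first remedy will be to rank on root plus corrected rinse CFU per millimeter. Otherwise, we will use rinsed-root counts.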